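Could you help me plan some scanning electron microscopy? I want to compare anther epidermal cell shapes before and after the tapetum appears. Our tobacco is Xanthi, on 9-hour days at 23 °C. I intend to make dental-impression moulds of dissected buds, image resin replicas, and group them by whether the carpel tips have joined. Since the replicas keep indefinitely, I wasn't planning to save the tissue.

Save the tissue, because your grouping depends on what is inside it. With your cultivar and settings, the inner tapetum forms while the carpel tips are still apart. Even a perfect replica of a stage −6 pistil can come from a bud with stage −5 anthers.

Fix each bud straight after moulding, give it the same number as its replica, and section it. Enter carpel fusion, inner tapetum and outer tapetum separately. Measure cell shapes on the replicas, but let the anther sections decide which group each belongs to.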